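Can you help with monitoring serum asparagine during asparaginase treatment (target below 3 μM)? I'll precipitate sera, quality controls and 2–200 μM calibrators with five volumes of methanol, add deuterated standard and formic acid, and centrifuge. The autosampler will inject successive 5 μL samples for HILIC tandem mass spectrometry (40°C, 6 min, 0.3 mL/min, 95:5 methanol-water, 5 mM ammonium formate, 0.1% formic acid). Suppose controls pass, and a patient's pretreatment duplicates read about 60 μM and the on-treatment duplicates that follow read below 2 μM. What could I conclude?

Let's start with the injection order, because our low samples follow our high ones. Asparagine left in the needle or column could appear in the next run. After a 60 µM sample, we would need about 3% carryover to add 2 µM, and 5% to reach the 3 µM target. That would be a lot for a small, soluble amino acid with a working needle wash. More decisively, carryover adds signal, and even our first on-treatment injection reads below 2 µM. Any carryover would mean that the true value is lower still.

Could we be losing signal instead? Serum components can suppress ionisation, but our deuterated standard should elute with asparagine and be suppressed similarly, preserving the ratio. The passing controls and plausible pretreatment value support the measurement, and a normal internal standard peak in the treated samples would exclude failed injections.

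We should also think about the time before methanol is added, since asparaginase keeps working in drawn blood and enzyme-free controls cannot reveal that. To change our conclusion, the patient would need circulating asparagine above 3 µM alongside enough enzyme to remove it in the tube. At a therapeutic activity of even 0.1 IU/mL, the capacity is about 100 µM per minute at saturation, so depletion should already have happened in the circulation. The concern mainly applies to late samples with little remaining drug, particularly if processing is delayed. Nothing given points to that, although we should chill, separate and quench samples promptly.

We can conclude that asparagine fell from a normal level of about 60 µM to below our quantification limit, a drop of more than about 96%. With prompt sample handling, the patient meets the target at this time point. We should report the result as below 2 µM, rather than zero or an extrapolated value.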